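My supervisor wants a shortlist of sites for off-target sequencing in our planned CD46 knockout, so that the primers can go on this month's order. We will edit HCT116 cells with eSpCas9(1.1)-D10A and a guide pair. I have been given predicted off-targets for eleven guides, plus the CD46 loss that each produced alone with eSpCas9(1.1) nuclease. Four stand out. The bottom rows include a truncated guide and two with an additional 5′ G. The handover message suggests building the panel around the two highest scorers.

The panel is only useful if it covers the guides we finally use, and I do not know those yet. This table ranks nuclease activity. With D10A, something from the bottom rows could make our best pair, whatever its spacer length. RuvC cutting is no longer required, and a strong partner may make up for a weak one, though nobody has settled the cause. Ordering now risks validating an inferior pair very thoroughly.

So the job has to run in this order.

1. I will take all eleven guides and find every PAM-out pairing on opposite strands up to about 100 bp apart, aiming for multiple partners each.
2. I will transfect those pairings with eSpCas9(1.1)-D10A on three separate occasions. Each run needs a non-targeting control and every guide singly with nickase, with matched DNA totals. The singles should show little loss, so they offer no shortcut to a ranking.
3. I will record transfection at about day 3 and stain for CD46 at about day 10, then calculate (negative fraction − background) / transfected fraction per well.
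4. I will compare pairs against the variation between runs, retiring a guide only when all of its pairings fall clearly behind.
5. I will repeat the best few and sequence amplicons that include both nicks, where I should mostly see deletions.
6. I will choose the best reproducible pair. The off-target predictions can break a tie, and then they supply the panel sites for those two guides.

If no pairing is convincing, ordinary or Sniper D10A comes before redesign, and their lower specificity would make the panel more important.

I should tell my supervisor that the original favorites may still win. Weak guides have been shown to recover at only a few targets, and an added G that mismatches the target is especially uncertain. For this month, I will order just the on-target primers.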